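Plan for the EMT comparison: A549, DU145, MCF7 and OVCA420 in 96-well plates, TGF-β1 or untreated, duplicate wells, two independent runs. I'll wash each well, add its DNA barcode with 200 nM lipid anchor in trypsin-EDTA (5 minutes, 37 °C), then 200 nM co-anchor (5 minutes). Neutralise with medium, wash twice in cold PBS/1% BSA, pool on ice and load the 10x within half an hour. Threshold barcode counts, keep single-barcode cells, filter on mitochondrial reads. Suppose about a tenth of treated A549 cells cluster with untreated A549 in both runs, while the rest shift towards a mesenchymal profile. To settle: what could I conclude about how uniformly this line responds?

Let's ask how a cell could end up with a treated label and an untreated profile. One route is that barcodes, being held only by lipid anchors, move between cells after pooling. For that to explain our tenth, a substantial number of untreated A549 cells would have to lose their own barcode and gain enough of one treated A549 barcode to pass the threshold. Loss alone gives us a negative cell, and gain alone gives us a multiple-barcode cell, and we discard both. The co-anchor stabilises the label, BSA mops up free anchor, and half an hour on ice allows little exchange. We would expect residual misassignment of roughly a percent or so, well short of ten.

We also have a check built into the pool. A wandering barcode has no preference for A549, so it should land on DU145, MCF7 and OVCA420 too, and we can identify those by expression. If swapping explained the result, we would see plenty of them carrying treated A549 barcodes. We can also confirm that the unshifted cells have barcode counts as clean as those of the responders.

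Could the clustering itself hide a response? Cell cycle or low RNA counts can pull cells together, which matters because TGF-β1 slows proliferation. But the other nine-tenths separate clearly, so the response is large enough to see. Looking directly at SERPINE1, TGFBI, VIM and CDH1 will tell us whether the minority responded weakly or hardly at all.

We can reasonably conclude that A549 responds heterogeneously: about 90% of recovered cells shift towards a mesenchymal profile, while a reproducible minority of about 10% remains untreated-like at this dose and time. Barcode exchange is an unlikely explanation, and the plan can stand. We would need a time course or lineage tracking to say whether those cells are slow, temporarily unresponsive or stably resistant.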